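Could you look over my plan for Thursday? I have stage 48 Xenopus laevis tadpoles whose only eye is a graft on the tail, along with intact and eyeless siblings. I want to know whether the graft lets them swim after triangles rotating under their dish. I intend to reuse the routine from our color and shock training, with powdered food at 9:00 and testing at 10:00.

Change the feeding: all three groups should finish their last meal by 10:00 on Wednesday. Move them into clean medium then, since they filter suspended food, and skip Thursday's breakfast. Your routine suits shock training, where hungry animals fail to learn, but full tadpoles often lie still and give you no direction to score. If half stay still, observed following halves, and a working graft could look useless. Excluding those animals would waste your grafts.

On Thursday, put three to five tadpoles in each 15 cm dish without food, with the triangles circling near the rim at about 18 degrees per second. After 15 minutes, record each animal as clockwise, counterclockwise or other. Reverse the rotation, score 15 minutes later, and average the two following fractions. Compare the grafted group with both controls, because eyeless animals sometimes circle the right way by chance. Feed everyone immediately afterward.

The 24 hours comes from practical experience, and the best duration is unknown, so first check that a few spare siblings swim well and stay healthy on this schedule.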